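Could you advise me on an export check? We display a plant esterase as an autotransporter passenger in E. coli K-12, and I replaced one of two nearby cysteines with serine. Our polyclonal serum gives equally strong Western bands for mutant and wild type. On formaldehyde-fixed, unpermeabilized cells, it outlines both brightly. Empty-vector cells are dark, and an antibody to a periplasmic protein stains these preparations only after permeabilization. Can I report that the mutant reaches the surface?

Yes, report it as exported. Serum staining can mislead when a mutant is dark despite a normal Western band, because one substitution may alter the fold and hide the epitopes of an exported passenger. That result would call for an independent test, such as protease shaving. Your mutant stains brightly, so its epitopes are accessible, and your controls show that the signal is specific and the cells are intact. Present the images with those controls and the blot, then go on to your activity measurements. You need no additional export assay.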